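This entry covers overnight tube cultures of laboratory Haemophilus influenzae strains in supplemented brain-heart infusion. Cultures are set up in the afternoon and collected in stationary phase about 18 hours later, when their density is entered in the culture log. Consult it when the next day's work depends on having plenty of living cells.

1. Prepare sterile broth at pH 7.5, 8.5 and 9.0. Growth acidifies it, and starting at 9.0 can leave about four times as many survivors as starting near neutrality.
2. Add hemin and NAD just before inoculating equally, because alkali destroys NAD.
3. Plate at your actual harvest time, since turbidity includes dead cells. CFU/ml equals colonies × dilution factor ÷ ml plated.
4. Keep the pH that performs best across three days, because evidence across strains is thin.
5. Do not use this for ornithine-supplemented broth, which some strains make lethally alkaline.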